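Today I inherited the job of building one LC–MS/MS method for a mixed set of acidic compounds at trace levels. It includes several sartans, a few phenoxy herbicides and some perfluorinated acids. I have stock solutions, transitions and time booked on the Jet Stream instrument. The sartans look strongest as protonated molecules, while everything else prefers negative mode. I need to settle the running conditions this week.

Most people would reach for 0.1% formic acid, but that could leave most of my sartans at a tenth of their attainable response. I will start with 1 mM ammonium fluoride. The negative-mode acids should move only modestly, so they need not drive my choice. Since the tenfold estimate is thinly supported, I will inject 5 ng/mL replicates under both conditions, with wide windows and a good flush between. For each compound, mean fluoride area over mean formic acid area gives my gain. I will commit once signal-to-noise improves too.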